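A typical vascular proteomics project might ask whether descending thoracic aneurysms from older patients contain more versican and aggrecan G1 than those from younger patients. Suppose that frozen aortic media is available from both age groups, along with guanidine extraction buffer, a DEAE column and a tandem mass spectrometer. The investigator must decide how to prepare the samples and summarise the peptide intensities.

The customary approach is to analyse the high-salt peak and report one value per protein, but this under-represents G1 in aneurysmal aorta. Although the peak is enriched in proteoglycans, both G1 domains yield less signal there than in the starting extract. Versican is partly cleaved, and its G1 fragment, versikine, separates from the glycosaminoglycan-rich material. The explanation for aggrecan is probably similar. Meanwhile, C-terminal G3 signal tends to increase, so a single protein value can leave the deficit unnoticed.

The essential step is to retain unfractionated material. After dialysis into 20 mM HEPES, 150 mM NaCl, pH 7.5, remove an aliquot from every extract. Deglycosylate it and carry out an overnight tryptic digestion at 37 °C, using an enzyme-to-protein ratio of 1:10. Plot intensities in 50-residue bins, and present domain values next to whole-protein values.

The remainder can still be fractionated to enrich biglycan, decorin, lumican or large versican depleted of versikine. For the age comparison of total extractable G1, use the retained aliquot.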